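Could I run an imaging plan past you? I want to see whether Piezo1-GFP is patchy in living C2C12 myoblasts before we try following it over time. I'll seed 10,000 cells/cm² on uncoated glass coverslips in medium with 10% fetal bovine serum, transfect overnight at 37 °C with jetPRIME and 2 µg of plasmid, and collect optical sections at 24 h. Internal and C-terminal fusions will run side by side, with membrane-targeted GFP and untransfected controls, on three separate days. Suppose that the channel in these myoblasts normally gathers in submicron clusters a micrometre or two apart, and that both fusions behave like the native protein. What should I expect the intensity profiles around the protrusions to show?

Let's draw a line along the edge of a protrusion and place a cluster every micrometre or two. A high-NA confocal resolves roughly 250 nm laterally, so each cluster blurs a little but stays separate from its neighbours.

Could bare glass change that pattern? Matrix and adhesion do influence Piezo1, but our cells won't really be sitting on bare glass. Vitronectin and fibronectin from the serum adsorb quickly, and myoblasts add their own matrix over the following day. To lose or invent clustering, we would need a drastic change in adhesion, which is unlikely in normally spread C2C12 cells. A coating might shift cluster number or position, but we don't need one here.

We also have to consider brightness. Strongly transfected cells can accumulate GFP signal in the endoplasmic reticulum and fill in the gaps between clusters. That matters most in the thick cell body, and much less in thin protrusions of modest expressers. Membrane folds can also give peaks, but our membrane-targeted GFP will show how much patchiness geometry alone produces.

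We should therefore expect jagged profiles for both fusions, with distinct peaks roughly 0.3–1 µm wide, spaced irregularly about 1–2 µm apart, above a lower baseline. Membrane GFP should be smoother, with occasional rises at ruffles, and untransfected cells should sit near background. Using dim to moderate expressers and pixels of about 100 nm or less, we can go ahead as planned.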